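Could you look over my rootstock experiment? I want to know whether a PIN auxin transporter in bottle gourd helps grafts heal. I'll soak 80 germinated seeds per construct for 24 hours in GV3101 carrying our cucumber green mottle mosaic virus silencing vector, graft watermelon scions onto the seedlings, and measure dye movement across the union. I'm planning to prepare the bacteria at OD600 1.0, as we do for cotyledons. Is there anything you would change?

Yes, dilute to OD600 0.4. Your injection density works poorly in this soak. Judging by bleaching with a phytoene desaturase (PDS) marker, 80 seedlings should give around 70 silenced plants at 0.4 but only around 20 at 1.0. With mostly unsilenced rootstocks, a real effect on healing could easily disappear in the average.

Here is the plan I'd follow.

Prepare PIN, PDS and empty-vector suspensions, all at 0.4, in 10 mM MgCl2, 10 mM MES and 100 µM acetosyringone. Choose seeds with radicles of 1–4 cm and put them in 9 cm dishes with about 40 ml each, so that the radicles are partly uncovered. After 24 hours in darkness at 20–23°C, blot and sow.

Leave the PDS plants ungrafted and score them three weeks after sowing. Leaf bleaching doesn't prove knockdown at the union, so measure PIN transcript in hypocotyls from spare plants on grafting day. If it has dropped, go ahead and compare dye movement against the empty-vector grafts.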